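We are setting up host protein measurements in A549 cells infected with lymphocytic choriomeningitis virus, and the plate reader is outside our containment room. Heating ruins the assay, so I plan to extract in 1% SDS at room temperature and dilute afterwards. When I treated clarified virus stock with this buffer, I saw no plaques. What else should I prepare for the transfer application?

Test the complete buffer on infected A549 cells, at your highest cell number and lowest volume. Harshness and clean stock results cannot establish safety. With hantaviruses, unheated 1% SDS can leave cells infectious where gentler 0.5% NP-40 can leave nothing detectable. That ranking may not hold for your virus, so evaluate both.

Remove the detergent, passage the retained material on fresh cells, and assay for infectious virus by immunostaining. Require growth from saline-treated infected cells and from lightly spiked, processed uninfected lysate. Reject any buffer with a positive replicate, and await biosafety approval before transferring samples.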